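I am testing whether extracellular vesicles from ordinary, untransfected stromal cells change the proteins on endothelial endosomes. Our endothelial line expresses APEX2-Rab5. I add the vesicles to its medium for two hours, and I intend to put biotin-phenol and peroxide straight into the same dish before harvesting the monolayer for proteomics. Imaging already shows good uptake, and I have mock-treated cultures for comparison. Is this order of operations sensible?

Yes, keep that order. Pelleting before labelling matters when APEX2 sits inside secreted vesicles, because these can remain undetectably labelled while dilute in culture medium. Your vesicles come from untransfected donors. The enzyme you need is in the endothelial cells, where labelling on the dish works normally.

Include 500 µM biotin-phenol for the final 30 minutes of uptake, then give a one-minute pulse of 1 mM H2O2. Quench, wash and lyse the monolayer, and enrich on streptavidin. Compare treated with mock-treated cells, including a peroxide-free control for each.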